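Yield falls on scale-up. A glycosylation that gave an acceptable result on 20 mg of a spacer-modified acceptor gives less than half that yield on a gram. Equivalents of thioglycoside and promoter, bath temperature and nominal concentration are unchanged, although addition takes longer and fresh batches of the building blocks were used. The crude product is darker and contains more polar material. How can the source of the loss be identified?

My best bet is that the larger reaction is running warmer and more acidic than the bath suggests. Activation is exothermic, a larger flask sheds heat slowly, and longer addition gives acid more time to cleave protecting groups. Dark, polar material fits that, although color that disappears with thiosulfate is just iodine.

The quickest way to separate scale from materials is to repeat the 20 mg reaction with the new batches, alongside the old ones if any remain. If only the new batches fail, swap one component at a time. Also run LC-MS on the gram-scale crude, and weigh the recovered acceptor.

1. Overheating or prolonged acid exposure is likely if both small reactions work, especially if you find product missing acetals or silyl groups. Use an internal thermocouple, stir efficiently, and add diluted promoter so that the temperature stays within about 3 °C of target. Quench cold as soon as the acceptor is consumed.

2. Moisture gives hydrolyzed donor and leftover acceptor. Coevaporate both partners with toluene, dry them overnight under vacuum, and stir for 30 to 60 minutes with freshly activated sieves, about 100 mg per mL.

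3. The new batches may carry residual solvent, thiol or base, which distorts the stoichiometry or consumes promoter. Check them by NMR and repurify. Base is a particular suspect if the reaction stalls and then runs away on warming.

4. The workup may be responsible if a quenched aliquot looks clean but the crude does not. Neutralize before warming, wash with thiosulfate and bicarbonate before concentrating, and rinse the sieves thoroughly, since they retain product.

If the cause remains unclear, run another 20 mg reaction with the long addition time. A poor result implicates time, while a good one points to heat transfer or mixing. Confirm the fix at 200 to 250 mg, and fall back on parallel batches of that size with a combined purification.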